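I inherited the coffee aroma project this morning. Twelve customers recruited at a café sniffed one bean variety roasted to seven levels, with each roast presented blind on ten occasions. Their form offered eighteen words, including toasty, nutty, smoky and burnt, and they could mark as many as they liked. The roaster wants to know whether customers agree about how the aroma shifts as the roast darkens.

My first impulse is to correlate their word proportions. But one customer might move from nutty to smoky exactly where another moves from toasty to burnt, and I would score that shared boundary as disagreement. Removing each word's average would not rescue it, because nutty would still be compared only with nutty.

I need to ask how far apart the roasts are in each customer's own language. I will make a seven-by-eighteen table of proportions per customer, omitting sniffs where nothing was smelled. The distance between two roasts is the square root of the summed squared differences between their rows. That gives 21 distances each, leaving out the self-distances, whose zeros would inflate agreement. I will correlate these lists for all customer pairs and report mean Pearson's r, with the word correlation beside it to describe shared vocabulary.

A simple light-versus-dark split could carry the result, so I will plot the distances and repeat the calculation within clusters. Evidence for this approach is thin, and collecting direct ratings of how different the roasts smell would let me check it.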